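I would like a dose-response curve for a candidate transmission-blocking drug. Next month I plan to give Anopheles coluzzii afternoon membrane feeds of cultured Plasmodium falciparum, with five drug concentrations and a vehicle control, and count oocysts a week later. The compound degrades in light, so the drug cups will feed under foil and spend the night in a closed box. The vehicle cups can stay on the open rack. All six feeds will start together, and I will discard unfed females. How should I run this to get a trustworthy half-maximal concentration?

Put the vehicle cups under the foil and in the box as well, so that every point on the curve has the same lighting and enclosure.

Anopheles coluzzii held in dark enclosures before, during and after a P. falciparum membrane feed become infected more often, and develop more oocysts, than those under standard lighting. They do so even when fed at the same hour, with no detectable difference in meal size, so a common start time is insufficient and discarding unfed females may not help. Your plan confounds drug with covering. It could hide real blocking and make the compound look less potent than it is.

1. Divide one mosquito cohort among identical cups, and keep them all under the same conditions before the feed.
2. Feed every concentration and the vehicle together from one culture, with foil over each cup.
3. Box all the cups together and take them out together. If you need two boxes or shelves, put vehicle and drug cups in each.
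4. Fix one schedule for the whole experiment. If your afternoon controls are too weakly infected to show a reduction, give every group three hours of darkness beforehand, foil during feeding and about 18 hours in an opaque box, followed by the normal cycle of 12 hours light and 12 hours dark. Some feeds can still be weak.
5. Record the proportion infected and the oocyst counts. Calculate inhibition as 100 × (1 − mean oocysts with drug / mean oocysts with vehicle) within each feed, and fit the curve across repeated feeds.

You may wonder why darkness should matter. It might resemble the mosquito's natural feeding and resting conditions, but the enclosure could instead act through temperature, humidity or disturbance. The design is the same whichever is right, because identical handling shares all of these among the groups. Cover all six.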